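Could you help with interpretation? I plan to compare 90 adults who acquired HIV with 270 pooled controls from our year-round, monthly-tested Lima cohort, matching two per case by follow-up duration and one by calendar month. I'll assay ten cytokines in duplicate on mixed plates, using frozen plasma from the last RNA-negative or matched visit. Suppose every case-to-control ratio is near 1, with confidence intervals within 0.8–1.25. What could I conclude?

A cytokine made in tissue may be consumed locally or cleared before reaching a vein. Plasma therefore captures only the circulating portion, and leaves mucosal inflammation largely unmeasured. That limits the scope of the result without invalidating it.

After collection, blood cells can release or absorb cytokine, and some is lost during freezing and storage. Controls matched on follow-up duration may differ from cases in season and storage age. However, both groups come from one year-round cohort, and hiding a real difference would require an opposing bias of nearly equal size in each affected analyte. That is unlikely, and the calendar-matched controls provide a direct check.

On the plate, some cytokine remains masked by binding proteins, but proportional losses cancel in the ratio, and mixed plates distribute assay variation across both groups. At the final conversion to concentration, values below the detection limit could be replaced by a constant, forcing a ratio toward 1 with a deceptively narrow interval. This matters only for an analyte that is mostly undetectable, which should be reported as uninformative.

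The result supports an informative null. For the cytokines measured within range, average plasma concentrations at the last RNA-negative visit were similar in people who acquired HIV and in controls, with differences beyond about 20% lower or 25% higher unsupported by the data. Pooling the controls is reasonable provided the analysis retains the matching. The finding does not exclude mucosal effects, brief spikes between visits or effects in a small subgroup.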